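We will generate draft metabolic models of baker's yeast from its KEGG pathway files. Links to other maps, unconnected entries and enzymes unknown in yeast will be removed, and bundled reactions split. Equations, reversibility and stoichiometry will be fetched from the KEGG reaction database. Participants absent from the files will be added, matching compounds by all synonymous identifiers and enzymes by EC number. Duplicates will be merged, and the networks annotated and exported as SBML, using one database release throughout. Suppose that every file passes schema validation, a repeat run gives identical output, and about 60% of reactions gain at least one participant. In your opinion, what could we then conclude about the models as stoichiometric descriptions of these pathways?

KEGG pathway files are built for drawing maps and usually list only the main substrates and products. Filling them in from the reaction database restores cofactors and other participants, but each completed reaction can only be as accurate as its database equation.

That limit matters here. Most KEGG equations balance, but some are incomplete, and others contain generic acceptors, R groups or polymers of unspecified length. Compounds are generally written in neutral forms, so protons and charge are not consistently represented for cellular conditions either. Nothing in this workflow counts atoms, so these defects will pass into the models. Even a few can let a network create or destroy material and distort predicted yields.

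None of the proposed results would reveal this. Schema validation checks file structure, an identical rerun shows that the procedure is deterministic, and the 60% figure shows how often the maps omitted something that the database contained. It does not show that those reactions are now complete, or that the other 40% already were.

You could conclude that you have reproducible, schema-valid drafts that are more complete than the pathway files. You could not yet call them stoichiometrically correct, and some unbalanced reactions should be expected. Assign formulas and charges, check elemental and charge balance for every reaction, and report the fractions that are balanced, unbalanced and uncheckable. Repair or exclude the last two groups before using the models for flux calculations.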